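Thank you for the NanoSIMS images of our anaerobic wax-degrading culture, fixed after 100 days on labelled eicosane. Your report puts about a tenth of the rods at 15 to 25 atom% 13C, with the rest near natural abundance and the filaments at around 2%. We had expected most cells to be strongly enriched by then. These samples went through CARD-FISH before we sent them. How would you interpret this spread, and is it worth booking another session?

Most likely, a minority of rods grew on the eicosane while the rest were inactive or using other carbon, which is plausible when access to solid wax limits growth. The filaments probably took up labelled acetate or CO2 secondhand. Day 100 may also have been too early, since methanogenic cultures can run weeks late on fully 13C-labelled hexadecane, and eicosane might behave similarly.

CARD-FISH adds unlabelled carbon and can lower enrichment substantially, so treat these values as minimums. It wouldn't turn strongly labelled cells into unlabelled ones, though. The most active cells may also have been lost with the wax during preparation.

One more session is worthwhile if you can send fixed, unhybridised cells, including wax-attached material, plus a hybridised portion and an unlabelled control. First check methane or sulfide production in the labelled bottles themselves against the expected yield. If little eicosane was consumed, incubate longer before booking, ideally adding 15N-ammonium to distinguish dormant cells from those growing on other carbon.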